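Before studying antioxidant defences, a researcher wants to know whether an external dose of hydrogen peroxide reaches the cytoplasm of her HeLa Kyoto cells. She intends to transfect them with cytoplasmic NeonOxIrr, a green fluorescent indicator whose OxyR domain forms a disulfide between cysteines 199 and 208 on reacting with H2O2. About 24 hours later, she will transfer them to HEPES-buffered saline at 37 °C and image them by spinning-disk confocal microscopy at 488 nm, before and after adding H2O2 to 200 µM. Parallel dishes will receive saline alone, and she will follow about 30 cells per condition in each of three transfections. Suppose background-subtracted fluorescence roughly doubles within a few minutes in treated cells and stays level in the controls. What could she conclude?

Let's ask what else could double the green signal. We are adding peroxide to cells carrying a fluorescent protein whose brightness can depend on pH. To double it that way, we would need the cytoplasm to become more alkaline by at least about 0.3 units, and more if the chromophore is already largely deprotonated. But 200 µM peroxide barely affects buffered saline and tends, if anything, to acidify cells, which would dim the signal. Meanwhile, OxyR reacts rapidly with even low micromolar peroxide, so oxidation fits both the size and the timing.

Next we have the saline, light and handling. Illuminated HEPES can generate peroxide, especially with flavins present, and adding liquid can shift the focus. Our controls share all of this and stay level. Cell shrinkage could concentrate the indicator, but we would need roughly half the volume to vanish, and this dose is osmotically negligible.

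So she can conclude that the added peroxide reaches the cytoplasm within minutes and oxidises the indicator. A cysteine-mutant control would add confirmation, but this conclusion does not hinge on it. We cannot read a concentration from the doubling, because the indicator may be saturated and cellular scavenging keeps internal peroxide far below the external dose.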